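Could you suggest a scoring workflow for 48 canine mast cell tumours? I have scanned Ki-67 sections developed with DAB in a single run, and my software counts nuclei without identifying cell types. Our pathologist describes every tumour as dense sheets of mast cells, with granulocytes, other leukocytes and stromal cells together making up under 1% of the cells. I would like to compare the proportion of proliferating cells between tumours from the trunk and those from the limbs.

The usual approach is to count all nuclei stained above background and divide by the total. Its flaw is that the software includes cells that are not tumour. In inflamed mast cell tumours, granulocytes often turn faintly brown and can raise the score, which is a reason to count only strongly stained nuclei per mm². Your pathologist, however, puts all those other cells at under 1% in every case. The nuclei being counted are essentially all tumour nuclei, so ordinary percent positive suits your question.

1. Outline each whole tumour, leaving out ulcerated surface, adnexa, large vessels and folds. Do this without knowing the body site.
2. Run nuclear detection, and check on several slides that touching nuclei are separated and single nuclei are not split.
3. Measure mean DAB in the centre of each nucleus to limit signal from the surroundings.
4. Use your controls and clearly unlabelled nuclei to set one threshold for positivity. Accept pale but definite nuclear staining, and apply that threshold throughout the run.
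5. Calculate the index for each tumour as 100 × positive nuclei / all nuclei.
6. Look over the overlays, and count a few fields by hand in tumours with low, middle and high scores to confirm agreement.
7. Compare trunk with limb using one value per tumour, and report the difference with a confidence interval. Account for any dogs that contributed more than one tumour.

Keep the paler positive nuclei in your count. In this material, dropping them would discard proliferating tumour cells while removing almost no contamination. When you write up, state that the index covers the whole section, since cutoffs established for manual hotspot counts will not apply to it.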